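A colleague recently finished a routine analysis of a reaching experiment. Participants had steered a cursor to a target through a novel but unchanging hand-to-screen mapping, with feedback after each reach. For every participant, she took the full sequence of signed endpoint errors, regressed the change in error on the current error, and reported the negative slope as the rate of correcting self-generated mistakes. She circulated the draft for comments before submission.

The equation is appropriate, but feeding it every reach mixes two processes. Participants had to acquire the mapping before they could fine-tune their aim. Acquisition produces big errors of a common sign, which have great leverage and push the estimate down. Two people who eventually correct identically could thus receive different rates merely because one began further off.

The analysis should be rerun on individually chosen steady states. She should estimate a bisquare-weighted mean from a participant's ten closing errors and note how wide its 95% confidence interval is. She should then lengthen that window backward, reach by reach, until it holds the full sequence. The window with the least width is the one in which to repeat her regression, robustly and with an intercept. Simply keeping the last thirty reaches can also avoid acquisition, but may sacrifice precision.

The revision should list each window, rate, and confidence interval. As the rule has been assessed mostly by simulation, she should also show that the retained errors are flat near zero and that trimming a few more early reaches changes little.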